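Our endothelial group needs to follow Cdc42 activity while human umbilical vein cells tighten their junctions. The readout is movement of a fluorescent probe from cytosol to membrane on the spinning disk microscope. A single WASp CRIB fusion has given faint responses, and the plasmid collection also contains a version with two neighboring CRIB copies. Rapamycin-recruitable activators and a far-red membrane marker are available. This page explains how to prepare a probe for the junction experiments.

1. Make two alternatives before reaching for the stored double copy. Put the fluorescent protein between two CRIBs in one, and attach a single CRIB to dimericTomato in the other. Directly adjoining WASp domains can coat the plasma membrane before any stimulus, even with a weak promoter, and in a monolayer this could pass for junctional Cdc42 activity. The alternatives partly prevent it while responding better than a lone domain.

2. Inspect every candidate in resting cells, including the single-domain fusion, next to free fluorescent protein. Remove those with pronounced outlines. The warning comes from qualitative observations of one construct in HeLa cells, and its cause is unproven, so your endothelial images must decide.

3. Select weakly fluorescent cells, since a large unbound pool masks movement.

4. Bring the ITSN1 catalytic region to the membrane with rapamycin and film for about five minutes. This tests each probe against a known activation of endogenous Cdc42.

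5. Compute cytosolic loss as 100 × (1 − after/before), subtracting background first. Even the dimer may lose only about a third of its signal, so do not reject a probe because the cytosol stays visible.

6. Look for an increased membrane-to-cytosol ratio and compare it with the far-red marker. Overlapping cell edges can brighten a junction simply by adding membrane.

7. Substitute Rac and Rho activators, then assay binding to constitutively active GTPases held in the nucleus. Use mitochondrial anchors for probes that stay outside it. Both tests matter because the WASp dimer can bind overexpressed active Rac1 despite responding selectively to endogenous Cdc42.

8. Favor the dimer for response size, or an N-WASP CRIB sandwich if separating Cdc42 from Rac is essential. Do not assume either excludes Cdc42's closest relatives. Revalidate the baseline and response whenever you change cells, tags or linkers.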